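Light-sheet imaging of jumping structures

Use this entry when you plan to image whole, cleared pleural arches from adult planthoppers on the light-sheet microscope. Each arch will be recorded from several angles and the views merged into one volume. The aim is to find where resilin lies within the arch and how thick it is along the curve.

1. Photograph the dissected arch under wide-field ultraviolet to record resilin's outline.
2. Before clearing, stain overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Blue alone cannot identify resilin, because this cuticle also fluoresces blue at 405 nm.
3. Separate the materials by recording dye at 488 nm (emission 520–580 nm) and cuticle at 405 nm (emission 410–465 nm).
4. Treat these confocal settings as your light-sheet starting point, and image an identically mounted, unstained arch for background.
5. Where staining clearly exceeds background and matches the photograph, map it as resilin.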